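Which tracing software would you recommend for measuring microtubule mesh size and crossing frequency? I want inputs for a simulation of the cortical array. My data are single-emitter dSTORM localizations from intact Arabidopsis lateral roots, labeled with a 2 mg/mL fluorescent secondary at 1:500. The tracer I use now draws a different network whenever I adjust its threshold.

Revisit the staining before changing software. Your secondary is at 4 µg/mL, which in roots can create enough haze and coincident blinks to erase the real network. Hold the primary near 1 µg/mL and test secondary dilutions spanning 0.02-0.4 µg/mL, expecting an optimum around 0.04-0.1. Select the most precise condition whose filaments remain continuous, because gaps inflate mesh size. Stay with whole mounts, since freeze shattering can break microtubules. Reports on such dilution are mixed, so check that your blinks separate and your traces stabilize before feeding the simulation.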